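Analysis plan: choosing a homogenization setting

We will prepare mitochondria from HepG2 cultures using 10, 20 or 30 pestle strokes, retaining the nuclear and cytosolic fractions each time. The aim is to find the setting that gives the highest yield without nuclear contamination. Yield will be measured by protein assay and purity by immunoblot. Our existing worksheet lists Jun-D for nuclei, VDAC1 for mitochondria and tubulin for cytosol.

Histone H3 will replace Jun-D on the worksheet. Jun-D, like c-Jun, is partly mitochondrial in this line, so it could make every setting appear to fail even when the preparations are clean. We will blot equal protein from all fractions and require an intense nuclear H3 band as the positive control. A setting qualifies when prolonged exposure reveals little or no H3 in its mitochondrial fraction, with VDAC1 enriched and tubulin weak. We will adopt the qualifying setting with the best yield, regardless of any Jun-D signal.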